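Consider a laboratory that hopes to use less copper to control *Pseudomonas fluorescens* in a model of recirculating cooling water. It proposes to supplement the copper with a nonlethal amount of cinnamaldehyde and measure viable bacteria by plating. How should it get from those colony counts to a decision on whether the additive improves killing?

Each count reflects a culture's entire exposure history, including the interval t by which aldehyde preceded copper. Let U, A, C and B be time-matched viable counts for no treatment, aldehyde alone, copper alone and both. Copper survival is C/U without aldehyde and B/A with it, so the additive's effect is

R(t) = (B/A)/(C/U).

For a harmless dose, A is close to U, and R reduces to B/C. Values below one mean increased killing.

Nothing in this expression makes R independent of t. In *M. tuberculosis*, R is below one for methylglyoxal at zero hours and for para-hydroxybenzaldehyde at 24 hours. Informal experience with the intervals exchanged puts it above one for the former, and apparently for the latter. One interval therefore cannot rule out a sensitizer, and those schedules do not predict the right one for *Pseudomonas*.

Measure R(0) and R(24) from one divided culture, adding partly lethal copper to both arms at once. Repeat independently and report both values. If neither is below one, verify that C is countable and explore other doses and intervals. Otherwise, proceed with an interval that reproducibly gives R below one.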